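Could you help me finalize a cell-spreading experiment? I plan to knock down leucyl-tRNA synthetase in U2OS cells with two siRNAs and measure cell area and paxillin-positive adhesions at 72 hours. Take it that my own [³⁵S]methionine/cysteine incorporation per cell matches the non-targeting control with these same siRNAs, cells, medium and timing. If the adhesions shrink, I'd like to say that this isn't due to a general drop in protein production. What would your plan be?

Most people would simply compare both siRNAs with the non-targeting control, and here that is right. I would hesitate if you were relying on phospho-eIF2α and REDD1, since both look normal when prolonged glutaminyl-tRNA synthetase depletion cuts U2OS synthesis by around 70%. Your labeling already establishes normal synthesis under the relevant conditions, leaving nothing for a translation inhibitor to mimic. Verify depletion, score area and adhesions blind in independent transfections, and check that the siRNAs agree. Include the incorporation result in your figure and go ahead with no cycloheximide arm.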